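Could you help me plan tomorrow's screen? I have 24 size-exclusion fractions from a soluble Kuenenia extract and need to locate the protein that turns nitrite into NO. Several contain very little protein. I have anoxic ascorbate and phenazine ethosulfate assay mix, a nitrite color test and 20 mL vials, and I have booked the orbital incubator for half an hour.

Book four hours and switch the rotation off. Although shaking looks like a good way to expel inhibitory NO, it can reduce activity in these preparations and hide your weakest fractions.

Seal 50 µL of each fraction in a 0.3 mL anoxic reaction with 0.5 mM nitrite. NO should escape unaided into the large gas space. Leave the vials standing in the dark at 30 °C, and follow nitrite hourly against column-buffer blanks.

The shaking effect is sparsely documented and unexplained. You can test one active fraction both ways, and shake only if that helps.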